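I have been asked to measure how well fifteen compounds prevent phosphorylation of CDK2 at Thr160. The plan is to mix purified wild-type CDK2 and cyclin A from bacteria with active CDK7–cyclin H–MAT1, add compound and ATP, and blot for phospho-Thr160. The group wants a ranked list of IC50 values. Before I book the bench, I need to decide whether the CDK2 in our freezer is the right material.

My first question is when this phosphate gets attached. If a kinase modifies itself while folding, the purified protein may no longer be able to perform the reaction. That happens at Ser97 of DYRK1A, where neither cold expression nor phosphatase treatment makes wild type usable, and the assay needs cold-expressed Y319E.

Here, though, I am adding the enzyme that does the work. CDK7 phosphorylates Thr160 on CDK2 that has already folded. Nothing in my measurement depends on autophosphorylation during folding, so wild-type CDK2 is exactly the substrate I want.

I will run a short time course and choose a point in the linear range. Then I will pre-incubate the proteins with each dilution series at constant DMSO and start the reactions with ATP. Each blot gets vehicle, no-ATP and no-CDK7 controls, and I will normalize phospho-Thr160 to total CDK2. Remaining activity is (compound − no ATP)/(vehicle − no ATP), which I will fit with a four-parameter logistic curve.

There is nothing to clone. I will use the freezer stock.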